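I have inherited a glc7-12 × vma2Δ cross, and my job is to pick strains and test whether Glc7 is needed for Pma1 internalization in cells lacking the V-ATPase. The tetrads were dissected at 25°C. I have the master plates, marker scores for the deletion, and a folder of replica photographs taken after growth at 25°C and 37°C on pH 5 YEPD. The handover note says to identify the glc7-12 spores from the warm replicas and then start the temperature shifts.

I can't assign genotypes that way. This medium suppresses glc7-12, just as it suppresses rsp5-1, so the single-mutant spores should have grown at 37°C. I would label them wild type and might use one as my control. The spores I expect to look very poor are the doubles.

First I need a condition that really is restrictive. I'll spot the glc7-12 parent and a known wild type on buffered and unbuffered YEPD at both temperatures. Suppression rests on qualitative evidence from one lab, so I want to see it myself. If the parent grows warm only with buffer, that settles it. If it grows warm on both, I'll check the stock and incubator.

Next I'll rescore the VMA2 spores on unbuffered YEPD, confirm the deletion spores by poor growth at pH 7.5, and sequence GLC7 in those I keep.

Then I'll put independent spores of all four genotypes together on pH 5 plates. At 25°C the doubles should look like vma2Δ. At 37°C I'll multiply the two single-mutant fitnesses, each relative to wild type, and expect the doubles to fall well below the answer.

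Growth won't tell me what happens to Pma1, so that needs its own experiment. I'll grow the verified strains at 25°C in pH 5 medium, move half of each culture to 37°C for two hours, and measure Pma1 ubiquitination and surface localization. The vma2Δ single mutant must be shifted in parallel, or I could mistake an effect of heat for an effect of Glc7. In that strain I expect ubiquitinated Pma1 and roughly half the normal surface level. If Glc7 is required, the shifted double should lose the ubiquitination and approach wild-type surface levels.

Finally, I'll check FM 4-64 uptake after the shift. Normal uptake would argue against Pma1 staying at the surface merely because all endocytosis has stopped.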